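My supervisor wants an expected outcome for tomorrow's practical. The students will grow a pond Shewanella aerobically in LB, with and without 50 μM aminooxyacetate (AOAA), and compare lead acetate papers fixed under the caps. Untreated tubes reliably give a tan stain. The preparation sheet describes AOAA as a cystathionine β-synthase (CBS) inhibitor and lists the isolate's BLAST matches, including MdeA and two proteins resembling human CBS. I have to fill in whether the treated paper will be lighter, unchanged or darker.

"Lighter" assumes those two proteins make sulfide. I need their annotated reactions first, because such matches are often the cysteine synthases CysK and CysM. If so, "unchanged" becomes tempting, since there would be no CBS to inhibit. Yet cysteine synthases remove sulfide, and AOAA attacks their pyridoxal phosphate cofactor too. With MdeA still producing and less being consumed, more gas escapes. I'll write "darker" if the annotations agree, and I won't let the rich broth or modest dose talk me out of it.

I should rehearse this, since the effect is established only in S. oneidensis and the target is inferred. I'll expose 2% lead acetate papers over treated and untreated tubes for about 20 hours, keep the controls pale enough to reveal darkening, and correct for cell density. Methylene blue will give me the size of the change. To explain it properly, we would need a cysK deletion and its complement. The deletion should release more H₂S and respond little to AOAA, and complementation should bring output back down.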